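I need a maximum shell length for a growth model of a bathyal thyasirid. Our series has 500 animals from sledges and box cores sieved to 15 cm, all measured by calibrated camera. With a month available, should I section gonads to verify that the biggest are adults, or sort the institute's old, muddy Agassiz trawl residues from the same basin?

Notice that one option tests the series using the series itself. When a check inherits the original selection, or would come out the same under either answer, it adds confidence without adding much evidence. In structural biology, crystallisation and prediction can agree on an extended protein that actually folds back, probably because both select the same wrong packing. Measuring its mass seems to confirm them, but only because both shapes weigh the same.

Your two gears may likewise both miss large animals, possibly because these burrow deeper or are scattered thinly. Histology is your mass measurement: gonads can be ripe whether or not growth has finished. The model could therefore level off too early and understate the size of old animals.

Spend the month on the trawls, since even 500 small thyasirids with proven maturity would not establish full-grown size. Start with hauls that dug deepest and recovered most sediment. Large individuals may be more angular and strongly sculptured, so check those assigned to other species, comparing larval shell size and sculpture. Tabulate lengths by gear. If deep, bulky hauls give the same limit, use it with more confidence. If none is usable, enter your observed maximum as a lower bound.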